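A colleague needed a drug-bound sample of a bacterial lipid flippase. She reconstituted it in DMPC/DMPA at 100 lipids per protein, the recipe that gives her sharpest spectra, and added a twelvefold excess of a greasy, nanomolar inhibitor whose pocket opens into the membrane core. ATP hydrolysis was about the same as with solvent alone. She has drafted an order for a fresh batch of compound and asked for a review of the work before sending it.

This outcome is no reason yet to blame the batch. Intact compound could behave the same way in DMPC/DMPA, where an inhibitor arriving through the membrane can need around 30 times more material than in native-like lipids. Sharp spectra and healthy turnover do not establish drug sensitivity. Poor entry into the bilayer is a possible explanation, although neither the cause nor the generality of the effect is settled.

She should test the stock she has on two preparations, her usual one and POPE/POPG (4:1), both at 100 lipids per protein. Each needs a series from one to at least 300 inhibitors per protein, an hour of preincubation at room temperature, and its own solvent control. Low-dose inhibition in POPE/POPG would show that the stock works.

Merely raising the dose is a poor remedy. At 300-fold excess, drug could make up 300/(300 + 100), or 75%, of membrane molecules, so lost activity might reflect damage. She should use the lipids that respond at low loading, confirm basal activity and the spectral fingerprint, and record a new drug-free reference.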